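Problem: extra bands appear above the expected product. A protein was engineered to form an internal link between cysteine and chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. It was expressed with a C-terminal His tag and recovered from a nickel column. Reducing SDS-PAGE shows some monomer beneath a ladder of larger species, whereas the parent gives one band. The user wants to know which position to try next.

Moving the staple is the usual response, but it may discard a sound site, because the tag-and-nickel route can itself give such ladders. Retest the same position with TAA inserted before the tag. Use ion exchange suited to the protein's isoelectric point and stability, which for myoglobin means cation exchange at pH 6.0. Allow closure overnight at about pH 8.5, then rerun the gel beside the old sample. If monomer now dominates, confirm stapling before considering any redesign. This comparison matters because the effect is poorly characterized beyond myoglobin.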